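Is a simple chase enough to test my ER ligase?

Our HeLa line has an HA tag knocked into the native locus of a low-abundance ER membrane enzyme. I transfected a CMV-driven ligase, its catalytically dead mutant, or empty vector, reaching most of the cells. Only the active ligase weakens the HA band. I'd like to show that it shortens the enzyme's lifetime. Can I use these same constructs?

Most people would go straight to a cycloheximide chase with the existing plasmids, and that is right here.

The setup that needs more care has the substrate itself transiently expressed from CMV. So much protein can be made that it appears stable, probably by exceeding the capacity of the ER's disposal machinery. That calls for a weaker substrate promoter. Your enzyme is made in small amounts from its own locus, so there is no plasmid-driven surplus to correct. Having CMV on the ligase is fine.

Add cycloheximide to all three conditions and collect samples at zero and several later times. Quantify HA within the blot's linear range, normalize to total protein, and divide by each condition's own starting value. If decay is roughly exponential, fit the rate constant k and report the half-life as ln(2)/k across independent transfections.

Faster loss with the active ligase than with either control supports your claim. It shows what the overexpressed ligase can do, while establishing its normal role would take a depletion experiment.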